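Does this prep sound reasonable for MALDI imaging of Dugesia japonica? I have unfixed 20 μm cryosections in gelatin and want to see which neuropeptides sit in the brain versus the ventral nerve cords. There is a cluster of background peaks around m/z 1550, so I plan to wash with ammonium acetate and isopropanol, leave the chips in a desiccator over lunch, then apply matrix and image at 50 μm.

Replace the desiccator with a critical point dryer. Washed, unfixed planarian sections can crack enough to distort even 50 μm maps. Nitrogen is no cure, because the likely culprit is surface tension during evaporation.

Move the chips straight from the wash into isopropanol in the dryer, keeping them wet. Exchange completely into liquid CO₂, hold above 1200 psi and 31 °C for 4 min, and vent slowly while warm. This minimizes cracking and leaves neuropeptides detectable in place. Support is only qualitative, so take before-and-after photographs and check that known peptides follow the ganglia.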